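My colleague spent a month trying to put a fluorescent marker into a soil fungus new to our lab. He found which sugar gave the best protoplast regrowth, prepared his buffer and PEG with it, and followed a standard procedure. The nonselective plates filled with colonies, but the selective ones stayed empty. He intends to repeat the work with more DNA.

He should test the sugar in his buffer and PEG first, since the best one for regrowth can nearly abolish transformation. I would cross mannitol, sorbitol and sucrose with 20%, 40% and 60% PEG4000 in triplicate, keep cells, DNA and plates constant, and choose by transformant count. The grid should include 200 g/L mannitol, even though it needs warming to dissolve. With 40% PEG, that can make the difference between success and empty plates in Ilyonectria. The evidence is slim, so his own fungus may favour another sugar.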